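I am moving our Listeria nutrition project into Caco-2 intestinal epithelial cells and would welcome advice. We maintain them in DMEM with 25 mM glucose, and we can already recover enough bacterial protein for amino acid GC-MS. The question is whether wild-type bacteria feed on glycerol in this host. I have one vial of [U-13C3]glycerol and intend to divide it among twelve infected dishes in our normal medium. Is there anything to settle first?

Spend a little of the vial on a pilot with and without glucose. In J774A.1 macrophages, a tenth of your glucose concentration can eliminate glycerol labelling of both host and Listeria with no sign of ill health. Blocked host uptake is a possible cause, and you need to find out whether Caco-2 cells behave similarly.

1. Grow all dishes in your normal medium.
2. Wash at infection and add glucose-free medium containing 20 mM labelled glycerol and 2 mM glutamine. Restore glucose in the comparison dishes only, and maintain that distinction through later changes.
3. Collect at around six hours, checking cell viability and bacterial counts in both groups. If withdrawal causes damage, try a shorter exposure before adding any glucose back.
4. Measure host and bacterial amino acids separately, correcting for natural abundance.

Two unlabelled fractions leave your question open, because the tracer may never have arrived. Bacteria clearly more enriched than their host probably use glycerol directly, although the glucose-free dishes may overstate how much they normally depend on it.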